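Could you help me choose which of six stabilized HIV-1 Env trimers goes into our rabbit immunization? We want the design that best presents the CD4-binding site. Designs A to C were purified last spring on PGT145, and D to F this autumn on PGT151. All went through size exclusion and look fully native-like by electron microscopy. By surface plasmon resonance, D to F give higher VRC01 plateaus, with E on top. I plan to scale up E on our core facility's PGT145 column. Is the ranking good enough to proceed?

Picking E now could credit its design for something its purification did, and the advantage could vanish at the core facility. Your winners and losers divide exactly by column. Each antibody collects its own subset of glycoforms, and those subsets can differ far from where it binds, even when all are natively folded. PGT145 selection can give lower VRC01 binding than PGT151 or 2G12 selection. That direction is known from just one genotype, but it matches your pattern.

I would rebuild the ranking this way.

1. Look up the recovery for each batch. Low yield, or low binding stoichiometry for the column antibody, suggests that you tested a selected fraction.
2. Express all six designs again, and split each harvest over PGT145, PGT151 and the less selective 2G12. Keep size exclusion the same throughout. This step matters most, because it separates design from column.
3. At matched capture levels, measure CD4-site, V3-glycan, apex, outer-domain glycan, interface, fusion-peptide and gp41 antibodies. Do not try to rescue the old data by dividing by PGT121, whose binding can shift too.
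4. Titrate VRC01 Fab and calculate occupancy as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Assess off-rates separately, since equally stable complexes can form on unequal numbers of sites.
5. Rank the designs within each column. If E leads on all three, its design deserves the credit. If the gap closes, the original ranking probably reflected preparation.
6. For the finalists, see whether binding differences track site-specific glycan mass spectrometry. Overall glycan profiles can conceal local changes.
7. Choose the design and column together, scale up with that pairing, and retest the final lot.

This will identify the preparation with the best CD4-site binding. Whether that gives a better antibody response remains a question for the immunization.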